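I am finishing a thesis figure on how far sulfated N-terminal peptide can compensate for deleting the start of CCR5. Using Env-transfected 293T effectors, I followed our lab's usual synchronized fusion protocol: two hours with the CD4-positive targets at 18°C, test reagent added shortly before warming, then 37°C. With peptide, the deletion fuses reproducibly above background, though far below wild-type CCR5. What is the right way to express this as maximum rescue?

Calling that value the maximum could understate rescue severalfold. Your cells spent most of their preincubation without peptide, and the slow step, apparently engagement of the deleted receptor, needs peptide bound. Also, 18°C suits wild-type CCR5 but allows little engagement of the deletion.

Repeat with 200 μM peptide added as the cells meet. Hold the deletion for two hours at the warmest temperature you find prevents fusion with peptide present, probably around 27°C. Keep wild type at its own arrest temperature. Follow with two hours at 37°C, peptide still included. Skipping the hold is no remedy, as Env probably expires before assembly finishes.

Count the fused fraction among fused cells plus unfused targets touching effectors. Your percentage is 100 times the deletion's peptide-dependent increase in that fraction, divided by the wild-type fraction.

Verify that saturating gp41 inhibitor, added just before warming, abolishes dye mixing, and state both receptor densities. The timing has only been established for one Env, so reserve "maximum" for a plateau across hold lengths, and note that conditions were chosen to favor rescue.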